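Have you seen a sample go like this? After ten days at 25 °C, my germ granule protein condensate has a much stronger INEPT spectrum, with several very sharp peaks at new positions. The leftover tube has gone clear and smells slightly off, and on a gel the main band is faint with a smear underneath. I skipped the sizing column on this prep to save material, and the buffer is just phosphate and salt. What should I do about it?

This looks like proteolysis, most likely from microbial growth given the smell. Protease carried through the purification is the other candidate, and you may have both. Cleavage produces small, mobile fragments that give sharp new INEPT peaks and no longer condense, which explains the clearing and the smear.

The sample can't be rescued, so I'd make it again:

1. Restore the sizing column, working cold and with protease inhibitors from lysis onwards. If yield is critical, ion exchange is a reasonable substitute.
2. Make fresh buffer and pass it through a 0.22 µm filter. Filter the protein too, under conditions where it stays soluble, and use sterile tubes and tips.
3. Add 0.02% sodium azide and a protease inhibitor cocktail, plus 1 mM EDTA unless the protein needs metals. Azide stops growth but won't stop a protease.
4. Clean the rotor and packing tools with detergent, water and 70% ethanol where compatible, and replace soft seals.
5. Before committing more labelled protein, hold a small unlabelled batch at 25 °C for ten days, freezing gel samples on days 0, 1, 3, 7 and 10.

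To identify the source, look at the leftover liquid under phase contrast or streak some on an LB plate. If you have frozen stock from this prep, filter it and incubate it with azide, with and without inhibitors. Degradation that only the inhibitors slow points to carried-over protease, whereas stability in both tubes points to microbes. If clipping survives the sizing column, add ion exchange as well, or purify under denaturing conditions if the protein tolerates it.

Your earliest spectra may still be usable. Plot the new peaks against time to see when they appeared, and treat anything from then on as compromised, bearing in mind that the first cuts can be invisible by NMR. In future runs, keep a companion tube at the same temperature and run the rotor contents on a gel at the end.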